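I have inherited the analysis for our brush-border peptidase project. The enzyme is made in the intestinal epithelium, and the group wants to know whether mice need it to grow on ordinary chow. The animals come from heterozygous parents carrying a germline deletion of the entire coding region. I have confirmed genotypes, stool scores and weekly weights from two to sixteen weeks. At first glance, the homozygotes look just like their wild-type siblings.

Could leftover normal epithelium be keeping them well? That would worry me in a Villin-Cre cross, where some drivers leave unrecombined crypts that seem to mask poor growth. Reports on that are mixed, so I would check such a cross by staining. These homozygotes, however, inherited two deleted copies, and every crypt lacks the gene without any need for Cre.

I will compare the growth curves as usual, allowing for sex, litter and repeated weighing. If they match, I will report no detectable growth effect on chow, with a confidence interval.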